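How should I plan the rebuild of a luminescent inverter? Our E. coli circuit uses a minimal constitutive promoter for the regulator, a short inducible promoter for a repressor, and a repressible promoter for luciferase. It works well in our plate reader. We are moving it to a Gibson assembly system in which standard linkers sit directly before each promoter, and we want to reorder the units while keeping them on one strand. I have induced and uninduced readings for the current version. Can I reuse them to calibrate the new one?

Not until you have measured it. Your linkers replace the DNA just upstream of each -35 box, which RNA polymerase also contacts. Even a four-base change there can shift a short promoter more than tenfold, and in an inverter that can spoil the balance between repressor and output. A linker designed to be neutral is no guarantee, and translational insulators cannot correct a change in transcription.

Allow for a tenfold change in each promoter. A signal at B times background that falls f-fold becomes 1 + (B - 1)/f times background. If you cannot tolerate that, carry the original upstream DNA with each promoter, or select spacers as follows.

1. Put a fluorescent reporter under each promoter and measure it behind every linker you will use, since one promoter's ranking will not predict another's. Set targets from the working contexts, and build each library in its worst context.
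2. Insert 36 random bases between linker and promoter. Use inverse PCR with two 5'-phosphorylated primers carrying 18 degenerate bases each, then DpnI digestion and blunt ligation.
3. Measure about two 96-well plates per library, comparing flow cytometry geometric means with the reference. With only a plate reader, compare background-corrected fluorescence per unit of optical density at matched growth. Test regulated promoters in both states with their regulators present.
4. Pick clones that match the target, then retest and sequence them. If none match, change the promoter or ribosome binding site.
5. Move each spacer and promoter as a single part, and give repeated promoters different spacers to limit recombination.
6. Reorder the units and confirm that levels and on/off ratios stay near target.

Consider insulating all three promoters, because even an apparently insensitive one can benefit in a circuit. The evidence covers few promoters, and polymerase can reach beyond 36 bases, so calibrate on the finished luciferase plasmid.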